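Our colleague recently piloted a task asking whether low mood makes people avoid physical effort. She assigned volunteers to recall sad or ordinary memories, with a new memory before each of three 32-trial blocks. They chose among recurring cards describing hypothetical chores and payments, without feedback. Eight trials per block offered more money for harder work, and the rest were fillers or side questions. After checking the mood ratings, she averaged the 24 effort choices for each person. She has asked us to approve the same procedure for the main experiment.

The trial order should change before approval. Recalling another memory may make people just as sad again while doing much less to their decisions. Her average could retain only half to two thirds of the opening effect, and her ratings would give no warning.

First, she should place all 24 effort trials in block one, alongside only the fillers she needs. Any overflow belongs at the start of block two. Side questions can wait, although their mood effects will then probably be understated.

Second, she should calculate the price of the old schedule. The relative pooled effect is R = Σ w_b × λ^(b−1), with w_b the proportion of effort trials in block b and λ the fraction of the effect surviving each block. Recruitment grows roughly as 1/R². Equal thirds require about three times the participants if λ is 0.45, and nearly twice as many if it is 0.7.

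Third, her pilot can indicate whether extra, later trials would buy enough precision to offset dilution. For each candidate schedule she should compute R/√(τ² + p(1−p)/n) and take the highest. Here n is the number of effort trials, p is the mean proportion of hard choices, and τ² is the variance in people's true proportions within groups.

Fourth, she should preregister the group comparison in block one as primary. If effort trials extend further, she should counterbalance items across blocks and fit a mixed-effects logistic regression containing group, block and group by block. Numbering blocks from zero makes the group term the initial effect. An effort-discounting model should scale its mood term by λ^(b−1) and be compared against λ = 1.

Finally, she should graph the choice gap by block and by position within blocks, starting with her pilot. Support for this advice is limited, and the benefit of rescheduling is calculated rather than directly tested. A convincingly stable gap, or an interest in the time course, would justify her original spread.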